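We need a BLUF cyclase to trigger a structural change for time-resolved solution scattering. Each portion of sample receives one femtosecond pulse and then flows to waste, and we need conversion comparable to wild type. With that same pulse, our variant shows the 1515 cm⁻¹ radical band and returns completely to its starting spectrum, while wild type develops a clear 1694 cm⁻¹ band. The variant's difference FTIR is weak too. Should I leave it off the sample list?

Yes, leave it off and use wild type. Spectra like these can undersell a variant when continuous illumination lets inefficient conversion accumulate, or when protein that is already active contributes to turnover. Your sample gets one pulse, so nothing accumulates, and any population switched beforehand adds nothing to the triggered change. Yield per excitation is exactly what you need, and your infrared experiment measured it under matching conditions. Record the variant as giving no detectable light state after a single pulse.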